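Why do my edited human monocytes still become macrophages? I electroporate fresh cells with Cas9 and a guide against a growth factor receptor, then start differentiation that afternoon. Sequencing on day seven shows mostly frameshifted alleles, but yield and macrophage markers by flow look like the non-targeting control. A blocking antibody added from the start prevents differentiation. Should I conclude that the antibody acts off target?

Not yet. The antibody acts almost immediately, whereas editing takes time, misses some cells and leaves existing RNA and receptor in place. Your cells may have received the signal before losing the protein. The same thing can happen in mice, where PLZF-Cre deletion of Il2rb spares iNKT cells despite a severe germline phenotype.

Sample daily from electroporation onward. Measure editing and surface receptor, and calculate the remaining fraction from fluorescence intensities as (edited − background) / (same-day control − background). Inspect the histograms as well, since an average can hide a bright, unedited population. If the edited fraction declines, escapees may be surviving preferentially. A brief ligand pulse followed by staining for a phosphorylated downstream target will test whether signalling persists.

Next, add the antibody on different days to estimate when the cultures are sensitive. Expect editing to mimic blockade only if most cells lose the receptor before that window. Turnover differs between proteins, so you need your own time course. Until then, your result shows only that differentiation tolerates whatever loss you achieved.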